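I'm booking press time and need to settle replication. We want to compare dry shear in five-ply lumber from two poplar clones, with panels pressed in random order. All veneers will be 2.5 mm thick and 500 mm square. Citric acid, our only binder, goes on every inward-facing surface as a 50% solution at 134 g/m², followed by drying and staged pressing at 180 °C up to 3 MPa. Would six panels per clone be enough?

Drift in the press would ordinarily concern me, but your random order keeps it from favouring either clone. Before counting panels, though, look at the preparation they all share, which applies a self-bonding treatment according to the custom for glues. Such customs can fail when the substrate provides the adhesive, and replication only repeats a fault that is built into every specimen.

Coating every inward surface gives you two treated faces at each joint, which in poplar leads to severe delamination. The reason hasn't been established. You could get few testable pieces, or uniformly low values that make different clones look alike.

Change the lay-up first, so that acid-treated wood always meets untreated wood. Spray 33.5 g of solution on the top of each of the lower four veneers, and none elsewhere. Mark them, dry for six hours at 60 °C, and stack them face up under the bare fifth. Press three pilot panels per clone this way and confirm that they exceed 1 N/mm². Then use their panel-to-panel variation to decide whether six will detect the difference you care about.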